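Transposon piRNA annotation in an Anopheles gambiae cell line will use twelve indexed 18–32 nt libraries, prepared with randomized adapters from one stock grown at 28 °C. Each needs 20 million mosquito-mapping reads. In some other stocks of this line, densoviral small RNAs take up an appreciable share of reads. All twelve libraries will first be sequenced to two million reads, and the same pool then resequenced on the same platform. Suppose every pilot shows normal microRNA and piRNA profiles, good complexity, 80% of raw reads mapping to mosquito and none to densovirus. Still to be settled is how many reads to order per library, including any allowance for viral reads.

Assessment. At 80% mapping, 20 million mosquito reads require 25 million raw reads per library. Because that percentage was calculated from raw reads, it already includes losses to adapter dimers, trimming and unmapped sequence. Any further allowance would need a reason for the proportion to fall between the pilot and the full run.

Densovirus is the obvious candidate, since a persistent infection can expand with passage or stress, and a culture that looks clean today could yield abundant viral small RNAs later. However, no further growth separates these two measurements. The RNA has already been extracted, ligated and amplified, and the same pool returns to the sequencer. With no viral matches among roughly 24 million pilot reads, deeper sequencing might uncover a few, but far too few to affect the order. Even a divergent virus missed by the alignment would already be counted within the unmapped 20%.

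Exhaustion of library diversity could matter as depth rises more than tenfold. The pilots show good complexity, though, and randomized adapters reduce the ligation bias that concentrates reads on favored sequences. Abundant microRNAs and piRNAs will recur naturally, and the target is stated in mapping reads, so those repeats do not reduce the yield. Storage is similarly unimportant, because frozen double-stranded libraries are stable over an ordinary sequencing queue, and using the same platform preserves the size preferences already reflected in the pilot.

What remains is ordinary variation in run output and index representation. The pilot counts already show each library's share of the pool, and specifying the order as a minimum per library covers unevenness. The pilot reads can also be merged with the new data, contributing about 1.6 million mosquito reads each.

The order is therefore 25 million additional raw reads per library, nominally 300 million in total, with no viral allowance. The expected combined yield is about 21.6 million mosquito-mapping reads per library, and confidence in meeting the target is high.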